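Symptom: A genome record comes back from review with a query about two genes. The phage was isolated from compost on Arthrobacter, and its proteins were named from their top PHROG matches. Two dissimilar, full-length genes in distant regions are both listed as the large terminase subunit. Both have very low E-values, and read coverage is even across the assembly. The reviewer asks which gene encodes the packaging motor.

One family may be misnamed, which comparing E-values cannot reveal. Search both profiles against pdb70, inspect coverage, and read each gene's neighbors. Favor the candidate beside the small terminase and portal genes. If the other's structural matches and neighbors agree on a different function, assign that as putative and record the old label, release and evidence. If unresolved, write "uncertain". The same logic makes phrog_800 ("terminase small subunit", September 2021) a probable deoxynucleoside kinase: in Kuttervirus it matches those structures and lies among nucleotide metabolism genes, far from the terminase pair.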